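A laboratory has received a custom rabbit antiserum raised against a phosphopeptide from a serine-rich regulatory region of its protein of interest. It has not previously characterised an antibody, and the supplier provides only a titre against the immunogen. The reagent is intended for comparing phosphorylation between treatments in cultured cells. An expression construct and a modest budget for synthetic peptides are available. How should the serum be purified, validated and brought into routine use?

Affinity purify the serum, then establish both phosphate and site specificity, since the titre shows neither. Order the phosphopeptide and its unphosphorylated counterpart, about 5 mg each with a terminal cysteine, plus small amounts phosphorylated at the nearest serines, alone and together with the target.

Couple 1 to 2 mg of each main peptide to separate 1 ml iodoacetyl columns. Deplete 5 ml of serum on the unphosphorylated column, then bind the flow-through to the phosphopeptide. Wash, elute with 0.1 M glycine at pH 2.5 into Tris, and dialyse into PBS.

Dot blot serial dilutions of every peptide, aiming for roughly 100-fold preference over unphosphorylated and wrong-site versions, and deplete further if necessary. The doubly phosphorylated peptides reveal whether a neighbouring phosphate blocks binding, which could make increased phosphorylation look like a decrease. Conversely, if either phosphate alone supports binding, a doubly phosphorylated protein can lose one with little change in signal. In either case, confirm treatment effects by Phos-tag gels or mass spectrometry, measuring the singly and doubly phosphorylated forms separately.

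In lysates, the signal should disappear after lambda phosphatase and with an alanine substitution at the target site, despite equal expression. Confirm the endogenous band by knockdown.

For routine blots, lyse with phosphatase inhibitors, block in BSA/TBST and start at 0.5 µg/ml antibody. Normalise to total target protein within the linear range, using at least three biological replicates. Freeze aliquots of both antibody and a reference lysate for comparing batches.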